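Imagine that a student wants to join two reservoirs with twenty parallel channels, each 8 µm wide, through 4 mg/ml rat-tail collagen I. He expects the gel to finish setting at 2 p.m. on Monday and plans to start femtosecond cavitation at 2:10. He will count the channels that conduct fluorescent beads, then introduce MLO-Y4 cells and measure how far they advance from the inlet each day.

Question 1: What should he expect from this timetable?

He should expect to lose the channels. At this width, lumens written in just-gelled collagen of this kind close when the cavitation bubbles collapse. A trail of bubbles during the scan therefore does not mean that a passage will remain for beads or cells.

Question 2: Would it be enough to write on Monday and postpone seeding until Tuesday?

No, it would not. What counts is how old the gel is when the laser writes in it, and Monday's channels would already have closed. The wait belongs between gelation and writing, since channels made in day-old gel remain open.

Question 3: How should he rearrange the work?

He should cast on Monday as intended, fill the reservoirs with buffer to keep the gel hydrated, and start writing no earlier than 2 p.m. on Tuesday. Once no bubbles remain, he should view the lumens by confocal reflectance and make his count with beads about 0.5 µm across. Because cells would stop the beads, he should seed last.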